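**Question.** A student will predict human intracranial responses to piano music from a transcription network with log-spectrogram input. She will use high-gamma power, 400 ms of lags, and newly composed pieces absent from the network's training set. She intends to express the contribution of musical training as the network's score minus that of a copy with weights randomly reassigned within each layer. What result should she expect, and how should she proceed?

**Model answer.** The obvious concern, that the network has memorized the stimuli, is excluded by the use of new compositions.

The subtler issue is that a dismantled system is being used to represent an inexperienced one. An inexperienced system may already do useful work simply by relaying its input. If dismantling prevents this, the measured difference combines what experience built with what the experimenter destroyed.

A newly initialized network usually relays most of its spectrogram, which itself predicts auditory responses. In speech networks fitted to monkey neurons, reassigning trained weights can lose that information, probably because their greater size saturates units. She should therefore suspect that her difference will be too large, making the cortex seem more dependent on learned musical structure than it is. Whether this happens with her architecture, music and recordings has to be measured.

She should construct the untrained control with the architecture's default initialization, repeating it over several seeds. Fixed preprocessing stays the same, while trained weights and normalization statistics are left out. She should also regress high-gamma power directly on the input spectrogram with the same 400 ms of lags. Early untrained layers ought to score similarly, and should be examined for saturated or silent units if they do much worse. A reassigned copy that trails the fresh ones would confirm the suspicion. Only the trained network's margin over the fresh ones should be attributed to training.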